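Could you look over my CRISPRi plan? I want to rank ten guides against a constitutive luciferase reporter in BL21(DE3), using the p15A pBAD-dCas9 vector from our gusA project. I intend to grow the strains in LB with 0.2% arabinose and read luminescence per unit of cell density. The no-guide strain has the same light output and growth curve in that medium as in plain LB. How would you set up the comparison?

Your no-guide strain keeps both its signal and its growth at 0.2% arabinose, and that settles the choice of medium. Induction becomes a problem when it lowers the readout by itself. That happens with gusA in this host and vector, where the lost activity can pass for knockdown and leaves too little range to rank guides. Those screens are best run uninduced. Your reporter retains its full range, so the standard dose is reasonable.

Start independent overnight cultures of each guide strain and the no-guide strain, ideally from three colonies apiece. Dilute them equally into selective LB with arabinose, and harvest them at a similar growth stage. Put the induced no-guide control and a medium blank on every plate.

Subtract the blanks, divide luminescence by cell density, and express each guide as a fraction of the control on its plate. Rank the guides from the smallest remaining fraction to the largest, showing the variation among replicates. Go ahead with 0.2% arabinose for all ten.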